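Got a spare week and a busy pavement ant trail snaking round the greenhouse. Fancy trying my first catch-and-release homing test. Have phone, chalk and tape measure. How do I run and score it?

Move homebound ants to unmarked ground and trace where they go.

1. Put biscuit crumbs by the trail. Map its bends and the direct bearing and distance from bait to nest.

2. Chalk 25 and 50 cm circles on paving several metres away, in similar light.

3. Catch 20 crumb carriers at the bait, one at a time, and release each centrally from a covered pot within a minute. Return five others to the trail as handling controls.

4. Film for three minutes with the tape in view, continuing past the first turn, which in some ants can echo a trail bend.

5. Score circle crossings and where looping starts. Check clustering with a Rayleigh test, then compare headings with the beeline and first homeward leg. If headings after the first sharp turn cluster along the next leg, they may be retracing the route, even if they turned early.

Pavement ants rely heavily on scent, so scatter is a fair result if the controls get home.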